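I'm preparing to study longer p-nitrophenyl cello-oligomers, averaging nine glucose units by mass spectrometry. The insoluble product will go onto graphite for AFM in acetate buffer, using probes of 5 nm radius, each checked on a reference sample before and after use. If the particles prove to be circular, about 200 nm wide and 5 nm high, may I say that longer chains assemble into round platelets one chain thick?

Most people would suspect a blunt tip of rounding the outlines, but your verified probes are far too sharp to do that at this scale.

What concerns me is letting a sensible height vouch for the whole shape of an adsorbed object. The underlying surface may repack an assembly, or bind just one of several forms present, while leaving the expected thickness nearly intact.

Upright chains of nine units should indeed give about 5 nm. However, six-unit chains also give a reasonable height on graphite, where they appear as soft, poorly tracked circles about 200 nm across. On mica they are rigid sheets, only about 0.5 nm taller. I can only suspect the same of longer chains, but you risk attributing to chain length an outline that belongs to the mounting.

The shorter sheets should be measured on mica, and yours need both supports tried on a single batch first. Cleave about 1 cm² of mica, spread 60 µL of aqueous suspension at 4 mg/mL, and let it air-dry for 16 hours. Rinse with deionised water and image at low force under 50 mM sodium acetate, pH 5.0. Keep the drying, since dilute adsorption from liquid hasn't been tested. Require trace and retrace to agree. Claim round platelets only if isolated particles keep that outline on mica through repeated scans.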